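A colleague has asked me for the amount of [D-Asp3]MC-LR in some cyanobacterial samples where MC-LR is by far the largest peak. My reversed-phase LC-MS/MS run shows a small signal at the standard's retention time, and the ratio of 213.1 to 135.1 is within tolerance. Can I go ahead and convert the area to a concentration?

That area may include other compounds. Where MC-LR dominates, variants missing a methyl from the Adda backbone can share your target's mass, C18 retention and both fragments, so passing those checks cannot exclude an overestimate. Rerun the samples and standard, taking the concentration from 981.5 → 539.3 and requiring 375.2 alongside it. Keep the peak resolved from [Dha7]MC-LR, which also yields 539.3. Add channels for the variants at 553.3, 361.2 and 585.3. How often they occur is unclear, but signals lining up beneath your peak would indicate them in your samples.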